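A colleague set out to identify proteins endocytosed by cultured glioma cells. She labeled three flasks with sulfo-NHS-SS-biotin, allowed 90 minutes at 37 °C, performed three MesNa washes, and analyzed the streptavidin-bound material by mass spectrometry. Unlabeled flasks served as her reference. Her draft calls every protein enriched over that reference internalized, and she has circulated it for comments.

The unlabeled reference accounts for sticking to beads, but it cannot reveal surface biotin that survived reduction. Her conclusion requires labeled cells that were stripped without ever being warmed.

She should measure their remaining label, r, and the background-corrected uptake of warmed cells, f, by flow cytometry after permeabilization, with unstripped cells as the total. The expression r(1 − f) / [f + r(1 − f)] then gives the contamination. Brisk overall uptake does not protect every hit: at a 2% residual, a protein with 4% uptake owes a third of its signal to the surface.

If such proteins matter, she should add 25–50 µg/mL free streptavidin to cold, intact cells for 30 minutes after stripping and quenching. Thorough washing must precede lysis to preserve recovery of internal biotin. Either way, she should run the never-warmed control through the same workflow, deduct it peptide by peptide, and flag hits barely above it.

Residuals are inconsistent across labs and support for masking is narrow, so she should verify that it suppresses only the surface staining.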